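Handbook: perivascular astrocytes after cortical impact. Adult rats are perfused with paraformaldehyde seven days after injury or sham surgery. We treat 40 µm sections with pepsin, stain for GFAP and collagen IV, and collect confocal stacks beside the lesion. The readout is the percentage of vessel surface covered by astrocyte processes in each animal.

1. Outline vessels with a label independent of both stains. In fixed rat brain, including shams, heavily GFAP-wrapped segments often show little collagen IV despite pepsin. A collagen mask drops them and underestimates coverage.
2. Confirm that the label continues through GFAP-dense stretches and preserves GFAP relative to conventionally fixed controls. In mice, tomato lectin can miss over a third of vessel area, and fluorescent gelatin can reduce GFAP-positive area. A cold-perfused fluorescent dextran–acrylamide cast is a candidate, but needs validation in rats.
3. Build the surface from that channel alone, because patching it with GFAP makes the denominator depend on your signal.
4. Set one contact distance from the offset between the label and clearly apposed processes, so that all groups share a criterion. For each rat, calculate 100 × surface within that distance of GFAP / total vessel surface.
5. Repeat on collagen-positive segments to estimate the bias in each group. Evidence for the gaps is limited and qualitative, and the error need not cancel between injury and sham.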